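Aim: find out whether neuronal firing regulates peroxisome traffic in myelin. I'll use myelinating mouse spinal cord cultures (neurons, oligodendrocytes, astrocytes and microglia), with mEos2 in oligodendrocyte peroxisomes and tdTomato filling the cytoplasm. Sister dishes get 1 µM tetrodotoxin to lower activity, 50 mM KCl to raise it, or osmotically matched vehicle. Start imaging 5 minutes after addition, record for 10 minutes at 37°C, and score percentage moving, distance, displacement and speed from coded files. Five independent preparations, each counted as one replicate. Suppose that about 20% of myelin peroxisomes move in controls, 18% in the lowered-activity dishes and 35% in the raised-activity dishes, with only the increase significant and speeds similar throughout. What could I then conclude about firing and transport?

The 50 mM KCl acts on every cell in the dish. Going from about 5 mM shifts the potassium equilibrium potential by roughly 60 mV, directly depolarising oligodendrocytes and astrocytes. Neurons will probably fire briefly and then enter depolarisation block, so by 5–15 minutes they may be spiking less than controls. The osmotic control covers neither effect.

The supported conclusion is that high potassium raises the moving fraction from about 20% to 35% without a detectable change in speed. I can't attribute that to firing. Tetrodotoxin is the more specific test, and 18% versus 20% gives no evidence that basal traffic needs spikes, although a small effect could be missed or spontaneous activity could already be low.

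Next, I should drive spikes electrically or with neuron-restricted channelrhodopsin, with and without tetrodotoxin, and confirm firing during the imaging window. An increase abolished by tetrodotoxin would support regulation by firing. I should also run KCl plus tetrodotoxin: if the rise persists, it doesn't require action potentials.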